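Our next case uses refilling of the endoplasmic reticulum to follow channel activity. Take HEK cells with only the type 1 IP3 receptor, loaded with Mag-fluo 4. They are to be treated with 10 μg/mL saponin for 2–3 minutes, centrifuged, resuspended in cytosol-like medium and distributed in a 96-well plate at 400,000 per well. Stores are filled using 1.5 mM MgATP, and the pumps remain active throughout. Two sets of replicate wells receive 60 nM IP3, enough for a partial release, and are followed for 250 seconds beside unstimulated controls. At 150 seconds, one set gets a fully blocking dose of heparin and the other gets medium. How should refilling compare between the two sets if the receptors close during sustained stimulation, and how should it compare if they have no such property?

With the pumps running, I read luminal fluorescence as the balance between uptake and efflux. Heparin can shift that balance only if IP3 receptors are still passing Ca2+ when it arrives.

I wonder first whether IP3 could disappear, since that would mimic receptor closure. Centrifugation removes most soluble enzymes, although membrane-bound 5-phosphatase can remain. However, 400,000 cells occupy roughly half a microlitre to one microlitre, so in an assumed 100 µl their activity is diluted at least a hundredfold. An intracellular lifetime of roughly ten seconds becomes a quarter of an hour or more. I would expect modest loss by 150 seconds, whereas mimicking closure would require most of the IP3 to go. Testing the supernatant on fresh stores could confirm that.

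Could ATP run out and prevent refilling in both sets? That volume holds about 150 nmol, against likely consumption of roughly a few nanomoles per minute, so the supply should last.

If the receptors close during sustained stimulation, I therefore expect both sets to begin refilling after the initial release and to recover towards the unstimulated controls at essentially the same rate, with heparin adding nothing. Incomplete closure would leave a small acceleration with heparin. If the receptors have no such property, the medium wells should stay at a lowered level where pumping balances continuing release, while the heparin wells should turn upwards after 150 seconds and refill distinctly faster, even if recovery is unfinished at 250 seconds.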